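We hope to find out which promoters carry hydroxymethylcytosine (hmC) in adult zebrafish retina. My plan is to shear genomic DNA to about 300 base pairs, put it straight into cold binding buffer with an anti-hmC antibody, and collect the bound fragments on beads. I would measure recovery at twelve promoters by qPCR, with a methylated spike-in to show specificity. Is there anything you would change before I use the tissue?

The usual reasoning is that an antibody which ignores methylcytosine (mC) must be reporting hmC faithfully, but that control says nothing about hmC it overlooks. Your fragments would still be double-stranded. On short duplexes, the polyclonal Active Motif 39769 binds hmC opposite mC or hmC, yet barely binds hmC opposite unmodified C. That bias is not established for native genomic DNA or other antibodies, but your qPCR has no need for intact duplexes, so you can simply avoid it.

Add your methylated spike-in and an hmC-containing one to the sheared DNA, and set aside an input aliquot. Fully denature the rest at 95°C for 10 minutes in low-salt buffer, then plunge it into ice water. Promptly add cold binding buffer and an antibody suited to single-stranded DNA, and keep the incubation at 4°C. Capture, wash and elute as planned.

The result will not tell you which cytosine faced each hmC, and it needs no correction for that partner. Express recovery as a percentage of input, and compare your twelve promoters on that basis.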